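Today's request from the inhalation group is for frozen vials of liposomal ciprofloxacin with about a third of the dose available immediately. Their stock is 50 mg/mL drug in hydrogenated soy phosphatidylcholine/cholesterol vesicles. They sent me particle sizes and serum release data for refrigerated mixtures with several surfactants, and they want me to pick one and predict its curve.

Their refrigerated data cannot settle this. Polysorbate 80, sorbitan monolaurate, sorbitan monooleate, and poloxamers L44 and L62 can all clump the lipid on freezing, even with sucrose. Polysorbate 20 and Brij 30 tolerate it, and 0.2% polysorbate 20 should free about a third. That estimate rests on few replicates, so I will bracket it.

I will dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight, mix in surfactant, wait thirty minutes, and freeze 1 mL portions in liquid nitrogen. Unfrozen and surfactant-free frozen vials will be my controls. After thawing at room temperature and vortexing, I will assay promptly and reject anything that deposits or clouds within thirty minutes. Most leakage happens during freeze-thaw, so thawed free drug decides the concentration.

The group also needs to hear that the other two thirds will release about half as fast as in unfrozen liposomes, because the drug crystallizes inside. I will report that separately as 100 × (R30 − R0)/(100 − R0), using percent free drug at zero and thirty minutes.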